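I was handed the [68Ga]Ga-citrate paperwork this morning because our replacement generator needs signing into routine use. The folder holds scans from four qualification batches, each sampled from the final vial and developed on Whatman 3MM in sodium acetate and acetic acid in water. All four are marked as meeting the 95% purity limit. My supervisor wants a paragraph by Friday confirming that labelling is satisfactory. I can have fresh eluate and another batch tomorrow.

Cellulose paired with aqueous acetate is what catches my eye, especially with no scan of eluate alone. In that combination, unlabelled gallium can give two peaks, at roughly Rf 0.2 and 0.95. The faster one, probably an acetate complex, would have been integrated as citrate. Incomplete labelling could thus look like a pass, and reanalysing these four scans cannot tell me whether it did.

Not every laboratory sees the splitting, so tomorrow I will check our paper with eluate. The important change, though, is to measure the fresh batch on iTLC-SG in acetate buffer, about 0.1 M each of salt and acid. Free gallium should sit around 0.1 and citrate around 0.9. Provided the eluate control leaves the product region empty, I will split the scan near 0.5 and express product counts as a percentage of the whole strip, correcting for background and decay.

I also need a companion iTLC-SG strip in acid-citrate-dextrose solution A. Both soluble forms move to the front there, so its origin measures colloid alone. My paragraph will wait for these measurements.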